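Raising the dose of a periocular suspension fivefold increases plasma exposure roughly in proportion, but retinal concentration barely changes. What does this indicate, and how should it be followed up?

Most likely, retinal delivery is solubility limited. Fluid against the sclera is already saturated, so extra solid cannot steepen the gradient, while material spreading into the orbit dissolves and reaches the blood. A higher dose may therefore prolong retinal exposure without raising it.

Check whether volume rose with dose, too. A large subconjunctival bleb can deliver a smaller share to the retina, possibly by losing more to conjunctival vessels and lymphatics.

- Run both doses at the same small volume, sampling plasma, residual depot, sclera, choroid and retina at about days 1, 7 and 28. A plateau across ocular tissues supports a solubility limit.
- If scleral and choroidal levels rise, exclude crystal carryover, then test for saturable retinal binding.
- Assay the untreated eye to estimate systemic delivery, and confirm retinal values are comfortably above the quantification limit.

If solubility is limiting, keep the lowest dose that lasts long enough and try a more soluble form or more posterior placement. Intravitreal dosing is the fallback.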